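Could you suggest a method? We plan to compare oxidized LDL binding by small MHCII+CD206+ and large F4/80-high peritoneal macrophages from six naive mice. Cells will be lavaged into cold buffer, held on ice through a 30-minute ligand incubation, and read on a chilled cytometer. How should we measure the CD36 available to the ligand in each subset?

You are using one compartment's contents to interpret a function, which can mislead when molecules move in and out during the assay. Cold CD36 staining ranks these very subsets backwards for fatty acid uptake at 37 °C: the small cells stain less but take up more. MHCII-high cells gain surface CD36 within 20 minutes of warming, so trafficking may be responsible.

That discrepancy needs an opportunity for receptors to move. Your cells never warm up, and membrane traffic effectively stops on ice, so antibody and ligand meet the same surface pool.

Use ordinary cold staining. Take a parallel aliquot without ligand, block Fc receptors, stain CD36 and subset markers on ice, and compare background-subtracted intensities within each mouse.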